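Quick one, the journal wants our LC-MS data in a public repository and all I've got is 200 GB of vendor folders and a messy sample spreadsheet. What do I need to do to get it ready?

I'd submit to MetaboLights, which is free and takes studies this size. Metabolomics Workbench is equally good, particularly for NIH-funded work, while MassIVE suits GNPS networking. Register now, because validation and review can take weeks.

- Fix the spreadsheet first. Make one row per injection, with exact filename, sample ID, sample type, organism, tissue, treatment, replicate, batch, run order and polarity. Include blanks and QCs, and check that rows and files match both ways. Remove any personal identifiers.
- Back up the vendor data, then zip each acquisition folder separately. Don't rename anything inside, as that can make it unreadable.
- Convert copies to mzML using ProteoWizard MSConvert, with vendor peak picking as the first filter and zlib compression. Open a few in MZmine before converting everything.
- Gather your extraction, chromatography, MS and processing methods, including software versions. Most can come from the manuscript.
- Export your feature table with m/z, retention time, sample intensities, and identifiers and confidence levels for named metabolites.
- Upload raw and converted files by FTP or Aspera, allowing overnight, then run the validator.

Set the release date beyond expected publication, put the accession in your data availability statement, and send the editor the private reviewer link. If the deadline is close, ask whether a provisional identifier will do for now.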